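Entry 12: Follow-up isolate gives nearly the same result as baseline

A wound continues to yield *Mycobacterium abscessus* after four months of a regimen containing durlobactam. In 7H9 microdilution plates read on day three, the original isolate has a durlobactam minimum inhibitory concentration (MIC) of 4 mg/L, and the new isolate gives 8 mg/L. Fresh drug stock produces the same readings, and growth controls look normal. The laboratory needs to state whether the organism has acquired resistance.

**Possible cause:** Broth can conceal durlobactam resistance in this species. A strain lacking functional PonA1 may shift by one dilution or none in liquid, yet by more than sixteenfold on agar. Further broth replicates will not settle the matter.

**Remedy:** Move the comparison to agar dilution.

1. Fill 48-well plates with 7H10 agar containing doubling concentrations from 1 to at least 128 mg/L, leaving some wells drug-free.
2. Apply 15 µL spots of both isolates and the type strain, each at OD600 0.05.
3. After five days at 37 °C, find the lowest concentration without visible growth, using a locally validated endpoint. The type strain should be near 8 mg/L.
4. Call reduced susceptibility if the new isolate's MIC is at least fourfold above the original's and an independent repeat agrees.
5. Sequence a shifted pair to check relatedness and *ponA1*. An intact gene does not rule out resistance.

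**Interim wording:** Report that broth testing cannot exclude resistance. The fourfold rule is a working threshold drawn from limited laboratory evidence, and it does not predict clinical response.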